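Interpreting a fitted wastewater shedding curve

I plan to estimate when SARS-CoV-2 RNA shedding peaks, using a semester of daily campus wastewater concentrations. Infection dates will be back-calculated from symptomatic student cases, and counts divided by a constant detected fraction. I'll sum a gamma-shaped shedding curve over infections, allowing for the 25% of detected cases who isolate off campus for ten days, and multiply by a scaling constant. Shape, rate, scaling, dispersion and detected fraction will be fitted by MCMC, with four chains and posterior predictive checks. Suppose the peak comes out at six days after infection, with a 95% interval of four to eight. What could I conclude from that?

My first question is whether the data can separate all these parameters. Dividing cases by the detected fraction and multiplying by a scaling constant means that the wastewater mainly constrains their ratio. Twice as many infections, each shedding half as much, would look nearly identical. I would expect a ridge in the posterior, with both values depending heavily on their priors.

Does that ambiguity reach the peak? The peak is shape minus one, divided by rate, and is informed by how wastewater rises and falls relative to infections. A constant multiplier changes the height of that prediction without moving it in time. The isolation term provides a small link, because the share of all infected students who leave depends on the detected fraction. But that share is at most a quarter, and only an eighth if half of infections are detected. I would expect this to move the peak little compared with an interval four days wide, and the joint fit already carries that uncertainty.

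I also wonder about the back-calculated dates, since an error in the assumed infection-to-test delay shifts the peak by about the same amount. With sensible delays for the circulating variant, I would roughly expect a day or so of error. That matters for naming an exact day, but it would take several days to overturn the broad timing.

Provided the chains mix, the predictive checks pass and the interval is narrower than the prior implied, I would conclude that shedding into this wastewater peaks around six days after infection, plausibly four to eight, conditional on the assumed delays and gamma shape. That places it around or shortly after symptom onset. I would not interpret the detected fraction or absolute shedding per person separately, but their poor identification does not invalidate the timing estimate.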